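A protein that has lost one ability can go on using its others. Certain antibiotics kill Bacillus subtilis by activating a multi-subunit protease. Spare gene copies should cover for a mutated one, yet resistance still arises, because assembly-defective subunits keep binding normal ones and lock them into inactive complexes. A missing subunit couldn't do that.

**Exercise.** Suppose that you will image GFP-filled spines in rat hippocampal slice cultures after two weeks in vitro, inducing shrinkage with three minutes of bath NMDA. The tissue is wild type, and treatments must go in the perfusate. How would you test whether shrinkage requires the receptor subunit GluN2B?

**Solution.** A drug leaves its target in place, so any interaction it spares can keep working. Just as the faulty subunit still binds its partners, a receptor with reduced ion flow can still bind agonist. In acute mouse slices, agonist-bound GluN2B drives shrinkage without ion flow, so the allosteric inhibitor Ro 25-6981 makes it look dispensable. Suspect the same in rat cultures.

Compete at the glutamate site instead. Apply 2 µM conantokin-G or vehicle for 40 minutes before recording and throughout. Check your preparation with the competitive antagonist D-APV, which should prevent shrinkage, and the pore blocker MK-801, which should spare it. If MK-801 prevents it, ion flow probably matters here, and Ro 25-6981 may be informative.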